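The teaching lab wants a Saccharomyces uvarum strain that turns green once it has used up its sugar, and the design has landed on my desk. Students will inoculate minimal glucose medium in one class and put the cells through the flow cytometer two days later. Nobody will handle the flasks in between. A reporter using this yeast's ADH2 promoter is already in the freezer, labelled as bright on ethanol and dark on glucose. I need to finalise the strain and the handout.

That label does not tell me what students will see. Growing on supplied ethanol differs from surviving on leftover ethanol, and in S. cerevisiae the difference can cost ADH2 well over nine-tenths of its signal. There, SSA1 suits a two-day wait and HXT7 a one-day wait. I cannot assume those timings in S. uvarum, but its corresponding promoters are sensible candidates.

I will rehearse the practical with all three driving GFP, matched for locus and terminator, alongside TEF1 and untagged cells. I will use buffered class medium at the class temperature. Glucose and ethanol assays will locate the changeover, and I will sample well before it, at four-hour intervals around it, and until the second class.

For each fresh sample of 5,000 cells, mean fluorescence and scatter give N = FL / sqrt(FSC × SSC). The percentage above untagged cells is 100 × (N / Nref − 1).

The winner must start dim and be unmistakably bright on day two. I will check that handling stress does not trigger SSA1, and the handout will explain that green cells contain accumulated GFP but may have stopped transcribing it.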